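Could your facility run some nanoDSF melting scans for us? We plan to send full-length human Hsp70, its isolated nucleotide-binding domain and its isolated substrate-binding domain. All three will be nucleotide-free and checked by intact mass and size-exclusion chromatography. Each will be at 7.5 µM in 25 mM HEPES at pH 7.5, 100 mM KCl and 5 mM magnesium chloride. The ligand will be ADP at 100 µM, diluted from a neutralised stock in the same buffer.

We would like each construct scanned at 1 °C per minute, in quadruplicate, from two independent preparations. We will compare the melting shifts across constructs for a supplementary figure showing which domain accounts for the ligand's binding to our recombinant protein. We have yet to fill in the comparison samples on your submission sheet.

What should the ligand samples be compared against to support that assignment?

The three constructs will melt at different temperatures regardless of ligand, so each shift has to be measured from that construct's own nucleotide-free baseline. What I need to decide is whether adding ADP changes anything else enough to demand a further comparison.

Your stock is neutralised and made in the same buffer, which rules out a meaningful pH or salt difference. ADP will bind magnesium, but can take up no more than 0.1 mM of the 5 mM present. The protein can in turn remove only 7.5 µM of the ADP, leaving a large excess. Adenine absorbs a little of the excitation light, but at this concentration in a thin capillary I would not expect that to move a transition.

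I also wonder whether the ligand stays ADP throughout the scan. A little may hydrolyse to AMP and phosphate on heating, the stock may contain some ATP, and a trace of adenylate kinase too small for your quality checks could make ATP and AMP from it. Those could alter the size of a shift, which would matter if you were extracting an affinity or describing a pure ADP state. However, they all act at the same nucleotide pocket, so they should not point you to the wrong domain.

As for the signal, human Hsp70 has a tryptophan in the nucleotide-binding domain and another in the helical lid of the substrate-binding domain. Both fragments should be readable if yours includes the lid, and the baseline scans will show whether they are. I expect ADP to stabilise the isolated nucleotide-binding domain and the corresponding transition of the full-length protein, while leaving the substrate-binding domain essentially unchanged. An absent shift alone cannot exclude binding, but alongside those two positive results it would support your assignment well. The shifts need not be equal, since the domains influence each other in the intact protein.

I am confident the ordinary comparison is enough. On the sheet, list each construct without ADP, from the same preparation and at the same concentration, with an equal volume of buffer replacing the ligand stock. We would scan those in quadruplicate alongside the ADP samples and report the shifts for each preparation.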